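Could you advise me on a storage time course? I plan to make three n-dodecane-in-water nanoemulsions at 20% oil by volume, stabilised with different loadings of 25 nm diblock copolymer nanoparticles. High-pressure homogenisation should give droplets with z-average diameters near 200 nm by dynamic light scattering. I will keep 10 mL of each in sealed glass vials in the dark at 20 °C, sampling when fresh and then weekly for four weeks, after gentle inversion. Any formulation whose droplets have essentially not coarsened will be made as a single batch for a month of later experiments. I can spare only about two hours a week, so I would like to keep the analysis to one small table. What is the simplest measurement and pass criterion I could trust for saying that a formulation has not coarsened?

Would a steady z-average be enough? It would if the whole distribution shifted upwards together and stayed within the range that light scattering measures well. I need to ask whether these droplets would age that way.

What could change them? Sealed vials at constant temperature limit evaporation, and inversion reverses creaming. Dodecane's very low water solubility slows Ostwald ripening, but 200 nm droplets have a high Laplace pressure, and shells of 25 nm particles have gaps. I cannot exclude ripening over a month, or coalescence at the lowest loading.

Would the z-average reveal either? Not necessarily. Shrinking droplets can jam their particle shells and remain near their original size while a minority grow to several microns. Those large droplets could hold considerable oil, yet be scarce in the diluted sample, backscatter weakly for their volume and cream out of the beam. The z-average could then stay flat or even fall, and the polydispersity index could miss them too.

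What would see that oil? I want a volume-weighted distribution spanning both sizes. Microscopy reveals large droplets but is slow to quantify. Laser diffraction is less exact near 200 nm, but captures a micron-sized population well, and three samples should fit within your two hours.

What would I do, then? I would use laser diffraction and tabulate one number, the percentage of droplet volume above 1 µm, for three formulations at five dates. Pass a formulation if that figure starts below 5% and never rises by more than two percentage points, with the main peak on the same readout staying within about 10% of its fresh position. These are practical tolerances, so check that duplicate fresh aliquots agree comfortably within them.

How sure am I? I am fairly confident this will catch meaningful coarsening, which I expect to appear mainly as a coarse tail, but I cannot predict which loading will pass.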